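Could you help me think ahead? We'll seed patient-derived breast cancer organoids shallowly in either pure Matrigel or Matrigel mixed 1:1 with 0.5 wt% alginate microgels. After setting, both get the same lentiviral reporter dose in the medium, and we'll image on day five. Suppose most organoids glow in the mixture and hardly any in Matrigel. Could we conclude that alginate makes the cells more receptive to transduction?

That inference treats the two gels as equal obstacles because they share an ingredient. Adding a second material can change how much of a substance arrives, even if that material is itself restrictive in bulk. A difference in delivery then looks like a difference in the cells' response.

You would be assuming that Matrigel between the particles still excludes vector, and that alginate's mesh offers no way round. You'd then credit the cells with a change that they may never have undergone.

So no, you couldn't. That result is the expected one, since this composite allows nearly 90% positive organoids after gelation and pure Matrigel almost none. Organoids transduced in suspension end up equally well labeled in either, so the difference is probably access. Whether dilute alginate has large pores or binds little protein remains unsettled. Add suspension-transduced organoids embedded in each matrix, plus vector-free wells, and compare at matched depths. If the suspension groups agree, report that the composite permits labeling after setting, with improved access as the likely reason.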